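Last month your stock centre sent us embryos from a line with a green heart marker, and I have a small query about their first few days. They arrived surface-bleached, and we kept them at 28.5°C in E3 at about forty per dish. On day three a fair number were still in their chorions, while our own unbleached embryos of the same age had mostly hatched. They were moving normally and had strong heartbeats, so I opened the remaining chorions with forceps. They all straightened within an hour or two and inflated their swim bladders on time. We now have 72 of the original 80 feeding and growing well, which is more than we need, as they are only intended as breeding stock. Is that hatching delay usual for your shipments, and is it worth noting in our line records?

Yes, delayed hatching is common in bleached embryos. Bleach toughens the chorion, making it harder for the hatching enzyme to digest, so healthy larvae can remain inside after unbleached ones have emerged. Opening them with forceps was the right thing to do, and the brief curvature simply came from being confined. With normal swim bladder inflation and 72 of 80 feeding, they have done well and can be raised as usual.

It deserves a short note under the shipment, so that nobody mistakes it for a trait of the line. Something like "Received bleached, hatching delayed, remainder manually dechorionated at 3 dpf, 72 of 80 feeding" would do. Their offspring should hatch on time unless you bleach those too.

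For future bleached batches, plan to remove the chorions at one to two days, or open any still unhatched on the morning of day three, since larvae left trapped much longer can stay bent or die.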